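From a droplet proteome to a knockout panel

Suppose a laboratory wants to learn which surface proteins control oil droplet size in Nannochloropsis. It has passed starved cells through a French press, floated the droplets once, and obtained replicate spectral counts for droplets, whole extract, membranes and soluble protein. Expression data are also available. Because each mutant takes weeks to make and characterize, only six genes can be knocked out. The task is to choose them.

The panel can reveal only the functions of genes that survive selection. It is tempting to require enrichment and set the threshold from a known coat protein. Yet in a usable crude fraction, that protein may be plentiful and no more concentrated than in any control. Its ratio then provides neither a threshold nor grounds for starting again. Judge the material by stained, intact droplets and the marker's abundance.

Take proteins identified by two or more peptides and present in all droplet replicates. Calculate count divided by length, express it as a share of the sample's summed values, and average across replicates. A place in the top tenth is sufficient for candidacy. Remove obvious contaminants and work downward, using enrichment over all controls to separate close rivals while retaining a few abundant, unenriched proteins. Neither starvation induction nor a predicted hydrophobic anchor should lift a scarce protein above them.

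This ordering has only modest support, and most candidates may fail to localize. Check fluorescent fusions against a neutral lipid stain before committing to the six knockouts.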